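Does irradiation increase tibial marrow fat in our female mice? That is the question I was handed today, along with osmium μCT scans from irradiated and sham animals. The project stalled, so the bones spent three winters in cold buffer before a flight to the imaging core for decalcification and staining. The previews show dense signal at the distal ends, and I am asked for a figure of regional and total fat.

Those previews cannot tell me whether the proximal marrow is still inside. If the cortex there has burst, proximal and total fat will read low, perhaps hiding the radiation response, while distal fat looks normal. Before outlining anything, I will search blinded cross-sections for torn walls with marrow loss. Then I will compare torn and intact bones by region within each treatment, reserving the main proximal and total analysis for intact ones. The case against storage and flying is unsettled, so only inspection will show whether my bones are affected.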